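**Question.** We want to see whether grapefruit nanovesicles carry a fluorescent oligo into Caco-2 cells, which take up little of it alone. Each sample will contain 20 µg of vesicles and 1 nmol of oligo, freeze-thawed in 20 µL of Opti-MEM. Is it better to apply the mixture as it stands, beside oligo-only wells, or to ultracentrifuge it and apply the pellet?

**Best answer.** Your second option assumes that what you retrieve represents what you had. Any transfer can strand part of the target, and the final reading gives no warning. Microbiologists meet this when they extract stain from biofilms with ethanol: treated films can retain extra dye, so a true increase never reaches the cuvette.

For you, the stranded material would be loaded vesicles left in the supernatant or on the tube. Uptake would read low, and you might dismiss a useful carrier.

In mammalian vesicle preps of about 15 µg, one post-loading ultracentrifugation can take away virtually all the associated oligo signal, probably by losing vesicles. For grapefruit this is only a suspicion, but I'd use your first option until recovery is verified. Apply everything in a final 250 µL, give the comparison wells the same 4 µM oligo, and subtract their fluorescence after four hours and a cell wash. To test the spin, capture equal shares of spun and unspun prep on aldehyde/sulfate latex beads, with an oligo-only blank. If the spin is harmless, both should be similarly bright above that blank.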